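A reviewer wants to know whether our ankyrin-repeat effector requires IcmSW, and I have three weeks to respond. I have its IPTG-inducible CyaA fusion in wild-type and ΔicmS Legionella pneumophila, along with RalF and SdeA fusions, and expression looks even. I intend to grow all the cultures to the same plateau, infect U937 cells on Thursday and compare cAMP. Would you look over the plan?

Change Thursday's harvest time. By the plateau, ΔicmS bacteria are degrading the coupling protein DotL, which lowers export even of adaptor-independent effectors. Wild type keeps its DotL, so matching the cultures cannot cancel the effect.

Dot/Icm already functions during exponential growth. Add IPTG in early exponential phase, induce for about 2.5 hours, and infect with late exponential bacteria. Beforehand, use hourly blots to confirm that this harvest precedes the mutant's DotL decline. Trust your result only if RalF export is similar in both strains while SdeA export falls in the mutant.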